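# LDN-193189 blocks BMP-induced SMAD1/5 phosphorylation but only partly blocks the TGF-β-induced signal

An inhibitor dose that silences a readout under one stimulus can leave it partly active under another. In cultured human MDA-MB-231 and mouse NMuMG mammary cells, 1 µM LDN-193189, a BMP type I receptor inhibitor, blocks SMAD1/5 phosphorylation induced by BMP4 but only partly reduces that induced by TGF-β. The related inhibitor dorsomorphin appears to leave a residual signal too.

A successful BMP4 control therefore does not show that you have switched off the SMAD1/5 arm of TGF-β signaling. If a TGF-β response survives LDN-193189, the remaining phospho-SMAD1/5 could still be driving it, and you could wrongly conclude that this arm is dispensable.

The TGF-β receptor TGFBR1 phosphorylates SMAD2/3 and also activates the BMP type I receptor ACVR1, which phosphorylates SMAD1/5. One possible reason for the remainder is that inhibited ACVR1 still recruits SMAD1/5, which nearby TGFBR1 then phosphorylates inefficiently. Alternatively, this dose may not fully inhibit ACVR1 once TGFBR1 has activated it. The remedy works either way.

Combine 1 µM LDN-193189 with a low dose of the TGFBR1 inhibitor SB-431542. With 2 ng/ml TGF-β1, working doses of SB-431542 are 0.25 µM in MDA-MB-231 and 0.125 µM in NMuMG. The combination removes detectable TGF-β-induced phospho-SMAD1/5 while largely sparing the other arm, read out as phospho-SMAD2. Induction of the SMAD1/5 targets ID1 and ID3 falls sharply, while induction of the SMAD3 target JUNB persists. Keep the SB-431542 dose low, because its selectivity is relative and 10 µM abolishes both arms.

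How well this carries over to other ligand doses, or to non-mammary, endothelial or primary cells, isn't established, so treat these doses as starting points there and confirm that phospho-SMAD2 is spared. In a new system, blot phospho-SMAD1/5 from cells given 1 µM LDN-193189 with and without TGF-β, sampling at the signal's peak, typically about one hour. A stronger band with TGF-β means that LDN-193189 alone leaves a residual response.

LDN-193189 alone is fine for blocking BMP4-induced phosphorylation. It is also enough to inhibit TGF-β-induced epithelial-to-mesenchymal transition in NMuMG cells. When you need TGF-β-induced SMAD1/5 phosphorylation switched off, however, expect LDN-193189 alone to be incomplete and use the combination by default.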